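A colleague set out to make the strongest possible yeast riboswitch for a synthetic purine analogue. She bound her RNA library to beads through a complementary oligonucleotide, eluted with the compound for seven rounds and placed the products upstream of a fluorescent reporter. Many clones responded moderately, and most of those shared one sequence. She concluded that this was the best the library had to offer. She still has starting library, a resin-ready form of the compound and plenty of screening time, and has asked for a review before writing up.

Pools like this arise when every round demands both hybridisation and ligand-triggered release. Capture-SELEX thereby concentrates switches quickly, while steadily removing aptamers that bury the docking sequence in their structure. Her recurring clone is a useful switch, but a stronger one could have left in the washes. Picking more colonies from that pool is unlikely to retrieve it.

She should take the starting library through about ten separate rounds of column SELEX. Each involves preclearing on blank resin, binding to ligand resin, washing with twelve column volumes and eluting with roughly 500 µM compound. She should then clone rounds six, eight and ten, presort for expression, and score single clones as normalised fluorescence without ligand over that with ligand.

Above all, she should persist with the late pools when nearly every clone does nothing. Catching a hit of frequency f with 95% probability requires about 3/f clones, so one in 600 needs 1,800.

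A better switch is not guaranteed, as the evidence is slight. Retransforming outliers and testing their hybridisation will show whether her first selection overlooked one.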